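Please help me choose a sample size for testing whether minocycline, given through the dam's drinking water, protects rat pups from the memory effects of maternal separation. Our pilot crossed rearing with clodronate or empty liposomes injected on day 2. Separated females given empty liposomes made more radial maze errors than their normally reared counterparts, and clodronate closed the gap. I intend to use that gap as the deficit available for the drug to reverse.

Hold off on using that gap. Empty liposomes can disturb neonatal microglia, so it may reflect separation plus particles or injection. Your new, uninjected pups could have a smaller deficit or none, although this explanation is unconfirmed.

First repeat both rearing conditions with uninjected, saline, empty-liposome and clodronate females. Estimate the extra errors caused by separation under each treatment, and compare them with confidence intervals. Targeting microglia is supported if the three controls agree and clodronate lessens the deficit. Then base your sample size on a plausible fraction of the uninjected gap.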